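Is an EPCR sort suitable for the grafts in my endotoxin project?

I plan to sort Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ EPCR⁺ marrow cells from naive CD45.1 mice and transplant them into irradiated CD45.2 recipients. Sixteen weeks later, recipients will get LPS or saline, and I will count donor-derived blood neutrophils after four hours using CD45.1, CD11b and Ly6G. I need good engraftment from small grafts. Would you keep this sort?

Yes, it suits your purpose. EPCR (CD201) causes trouble when you gate on it in marrow from an animal that has just been challenged. Four hours after LPS, its expression is well down within the conventional HSC gate, so a low EPCR⁺ count need not mean that stem cells are missing. People counting HSCs at that point should leave it out of their definition and report it on its own.

Your donors are naive, however, and your only EPCR selection happens sixteen weeks before any LPS is given. The later readout identifies neutrophils by CD45.1, CD11b and Ly6G, so a change in EPCR has no way to move cells out of those gates.

In unchallenged marrow, EPCR⁺ HSCs are the better engrafters, which is what small grafts call for. The usual trade-off is that you enrich lymphoid-biased HSCs and leave myeloid-biased ones behind, so state the graft phenotype when you present neutrophil output.

Sort the EPCR⁺ cells, give both recipient groups equal numbers from one pool, and go ahead with the transplants.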